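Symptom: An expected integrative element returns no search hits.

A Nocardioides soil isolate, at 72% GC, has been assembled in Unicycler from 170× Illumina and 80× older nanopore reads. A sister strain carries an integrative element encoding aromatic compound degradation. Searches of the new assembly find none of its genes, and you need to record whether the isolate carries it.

Most people loosen the BLAST thresholds or order more Illumina reads. However, no search recovers unassembled sequence, and extra depth may leave the same regions uncovered. Unicycler builds on a short-read graph, whose gaps at very high GC can swallow whole elements and sometimes over a tenth of the genome.

To resolve this, rebuild from the nanopore reads alone with Canu, checking by subsampling that size and contiguity have stopped improving. Correct indels with Pilon. Align the old and new assemblies, set aside contaminants and duplicated ends, and compute (long-read length − hybrid length) / hybrid length. Annotate both and locate the element by nucleotide alignment, since frameshifts can defeat protein searches.

Confirm by mapping raw long reads to the sister strain. Continuous coverage means the element is present. Record absence only if the rebuilt assembly lacks it and there is no element-specific coverage, preferably with reads crossing the empty insertion site. Otherwise record "not detected", naming the assembler.

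Reports of this fault are limited and inconsistent, so verify it through these comparisons before blaming the assembler.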